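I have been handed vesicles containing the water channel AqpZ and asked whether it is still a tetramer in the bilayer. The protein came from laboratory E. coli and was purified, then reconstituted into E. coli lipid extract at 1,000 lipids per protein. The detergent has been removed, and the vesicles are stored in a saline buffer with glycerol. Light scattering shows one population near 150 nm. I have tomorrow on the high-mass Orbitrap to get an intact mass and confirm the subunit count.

Most people would start by washing out the glycerol and adding a strong supercharger, as liposome protocols prescribe. Before I do the same, I should check that this membrane resembles the ones those protocols were written for.

The recipe can be a poor fit for vesicles made directly from cell membranes. They carry only about 30–50 lipids per protein, so there is much less lipid to shed, and their crowding encourages aggregation that can cut a long spray short. For those I would start with 5% (v/v) plain glycerol, which supercharges mildly and stabilizes the membrane.

My protein and lipids both came from bacteria, but they were recombined at 1,000 to one. These are ordinary lipid-rich proteoliposomes, and the strong agent has plenty of lipid to disperse. The standard recipe is right, so this is my plan.

1. I will exchange the vesicles into ammonium acetate, removing the storage salts and glycerol.
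2. I will repeat the light scattering to make sure the exchange has left them uniform.
3. I will add 3-nitrobenzyl alcohol to 0.1% shortly before spraying.
4. I will load a nanospray emitter and raise the voltage until the signal is steady. Tip size and position must stay consistent between loads, since initial droplet size affects supercharging.
5. I will increase source activation gradually until a charge-state series resolves, keeping collision-cell energy low for the survey spectrum.
6. I will compare the measured mass with four times the monomer mass, allowing for bound lipids.
7. I will isolate one charge state and eject a subunit. The masses and charges of the products should sum to those of the precursor. If the identity remains doubtful, I will also collect backbone fragments.

A tetramer mass, backed by complementary monomer and trimer products, would answer the request.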